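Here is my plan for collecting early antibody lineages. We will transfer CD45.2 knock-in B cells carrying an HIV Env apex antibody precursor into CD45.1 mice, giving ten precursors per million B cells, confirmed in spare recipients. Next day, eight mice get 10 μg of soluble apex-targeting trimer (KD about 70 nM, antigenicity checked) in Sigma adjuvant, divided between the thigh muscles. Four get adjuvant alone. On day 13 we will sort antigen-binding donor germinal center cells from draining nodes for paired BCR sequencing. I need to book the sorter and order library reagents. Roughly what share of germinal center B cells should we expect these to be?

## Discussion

I would begin with how many precursors can meet the antigen. A few draining nodes hold perhaps one to several million B cells, so ten per million means only tens of donor cells locally, with more arriving through recirculation. Your spare recipients make failed engraftment unlikely, and the antigenicity check argues against a misfolded starting preparation.

An affinity of 70 nM sounds sufficient, and on a highly multivalent particle it could well recruit such rare cells. But an apex antibody typically binds one site per trimer, across the threefold axis. Your soluble protein is therefore effectively monovalent for these precursors, offering little avidity or receptor crosslinking until it is displayed on other cells. Meanwhile, far more numerous host cells can recognise other surfaces, including the exposed base and epitopes present three times per trimer.

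Could thirteen days of expansion make up the difference? It could for an occasional clone that enters early, but it cannot rescue a node that recruited none. Sigma adjuvant should support germinal centers without favouring donor cells. The likely result is healthy germinal centers made up almost entirely of host cells.

I would expect antigen-binding donor cells to be well below 1 percent of germinal center B cells, and would budget on about 0.1 percent or less, with several mice indistinguishable from adjuvant controls. I am fairly confident that recovery will be poor, though much less sure of the number. With 20,000 germinal center cells recovered per mouse, that means twenty cells or fewer before sorting and pairing losses, which is thin for reconstructing lineages.

Hold the full library order and sorter booking until you have run three or four mice through this exact protocol and counted donor cells by flow on day 13. If they are as scarce as I expect, move the collection to a multivalent or membrane-anchored form of the trimer.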